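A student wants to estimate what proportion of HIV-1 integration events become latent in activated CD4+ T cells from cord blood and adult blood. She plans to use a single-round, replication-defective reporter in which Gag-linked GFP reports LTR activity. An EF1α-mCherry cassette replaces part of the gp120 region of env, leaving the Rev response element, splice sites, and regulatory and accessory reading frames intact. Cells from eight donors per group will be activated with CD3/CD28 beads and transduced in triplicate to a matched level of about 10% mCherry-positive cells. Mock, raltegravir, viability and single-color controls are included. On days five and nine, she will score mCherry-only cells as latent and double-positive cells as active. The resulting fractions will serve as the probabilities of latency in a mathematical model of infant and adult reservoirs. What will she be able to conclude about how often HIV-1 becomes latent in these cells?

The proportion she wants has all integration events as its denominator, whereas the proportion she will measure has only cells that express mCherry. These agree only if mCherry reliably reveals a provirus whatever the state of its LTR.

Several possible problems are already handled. Raltegravir reveals signal from unintegrated DNA, and low transduction keeps multiple integrations uncommon. Proviruses that silence both colors will be missed, so she must limit her claim to marked cells.

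The numerator needs as much thought. Could adding mCherry itself make a provirus look latent? By replacing part of gp120, the cassette lands in the tat/rev intron, where it could disturb transcription or splicing even with every splice site preserved. GFP depends on Tat to drive the LTR and on Rev to export unspliced RNA. A shortage of either would be scored as latency, and need not affect cord and adult cells equally.

She therefore cannot yet say how often HIV-1 becomes latent, because the construct may inflate the answer. Laboratories differ on how much this position matters, which makes it a risk to test. I would first compare spliced tat/rev RNA from her reporter and from the same single-round backbone without the cassette, in parallel transfections. Similar levels would ease this concern, while a clear deficit would disqualify these fractions as model probabilities.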